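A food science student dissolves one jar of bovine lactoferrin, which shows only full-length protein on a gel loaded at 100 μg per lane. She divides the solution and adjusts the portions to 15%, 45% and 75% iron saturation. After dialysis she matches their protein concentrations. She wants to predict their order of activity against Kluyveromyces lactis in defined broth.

Question 1. What should she calculate first?

She should calculate the empty-site fraction, one minus fractional saturation. This gives 0.85, 0.55 and 0.25, so the 15% portion should inhibit best and the 75% portion least.

Question 2. When would that reasoning mislead her?

It can fail across products with different fragment contents, because some fragments are far more antifungal than whole lactoferrin.

Question 3. Does that concern apply here?

It does not, because every portion came from one intact stock. She can keep her ranking and test it by ordinary serial dilution.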